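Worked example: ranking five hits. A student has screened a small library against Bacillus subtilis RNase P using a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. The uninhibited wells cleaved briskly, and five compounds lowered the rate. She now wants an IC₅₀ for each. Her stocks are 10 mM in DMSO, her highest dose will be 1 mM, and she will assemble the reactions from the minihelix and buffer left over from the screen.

Solvent becomes a concern when the follow-up uses a pre-tRNA-like substrate in lower magnesium and salt, where DMSO tolerance can drop from around 30% to about 2%. This student is keeping both her substrate and her buffer, and her top dose needs 100 × 1 mM / 10 mM = 10% DMSO, a level that already works. She should proceed as usual. She dilutes each compound serially, holds DMSO at 10% throughout, divides the initial rates by the vehicle rate, and fits activity against log concentration to obtain each IC₅₀.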